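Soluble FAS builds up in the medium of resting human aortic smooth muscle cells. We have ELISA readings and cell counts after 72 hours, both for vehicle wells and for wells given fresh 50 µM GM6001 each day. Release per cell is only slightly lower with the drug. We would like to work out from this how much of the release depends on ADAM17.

Write release per cell as S = A + B, where A depends on ADAM17 and B does not. Suppose a treatment removes a fraction e of A, leaving B alone. Then:

R = 1 − (treated ÷ control) = e × A/S.

A small R therefore means either a small ADAM17 share or a small e. For GM6001 or BB-94 over days of unstimulated shedding, e is unknown and may be low despite daily high doses. Our readings cannot exclude ADAM17.

We need an intervention we can verify. Express two independent lentiviral ADAM17 shRNAs, blot before and after a 72-hour collection, and calculate R against a non-targeting control, using at least three biological replicates and two isolates. Reduction with both shows dependence, though not direct cleavage. Exclusion requires strong depletion, unchanged release and a confidence interval ruling out a meaningful R.

For support, overexpress TIMP-1, TIMP-2 and TIMP-3 separately against empty adenovirus, monitoring caspase-3 for apoptosis. Inhibition by TIMP-3 alone fits ADAM17.

How often drugs understate the share is poorly established, so compare both values of R yourself.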